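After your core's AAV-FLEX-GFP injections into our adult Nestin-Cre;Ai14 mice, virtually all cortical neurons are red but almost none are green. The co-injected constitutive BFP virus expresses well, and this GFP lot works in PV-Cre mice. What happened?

Most likely Cre is no longer present in those neurons. Nestin-Cre acts in embryonic neural progenitors, permanently switching on Ai14 in their descendants, and is largely off in mature neurons. Red therefore records past Cre activity, whereas FLEX-GFP needs Cre after injection. Your BFP and PV-Cre controls argue strongly against failed delivery or bad virus.

- For broad neuronal labeling, use AAV-hSyn-GFP.
- To keep this FLEX lot, co-inject AAV-hSyn-Cre, diluting the Cre virus for sparser labeling.
- For cell-type specificity, use a driver active in adults, such as Camk2a-Cre or Vgat-Cre.

To confirm, run Cre RNAscope on spare sections, with PV-Cre tissue as a positive control. If these mice also carry a floxed gene, expect it to have been deleted during development, in glia as well as neurons.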